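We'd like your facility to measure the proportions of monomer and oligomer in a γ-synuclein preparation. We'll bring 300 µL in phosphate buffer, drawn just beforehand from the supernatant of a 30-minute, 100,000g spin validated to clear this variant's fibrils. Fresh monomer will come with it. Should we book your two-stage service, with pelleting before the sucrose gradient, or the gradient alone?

Reading identity from migration is risky when two species finish together, as when two similarly sized fragments of the cell-death protein gasdermin D are measured as one activated form. With synuclein, dense oligomers and fibrils can both reach 50% sucrose, where the oligomers get called fibrils. That confusion requires both to be in the tube, and your preparation will already have removed the fibrils. Our first stage would merely repeat your spin.

Book the gradient alone. We'll load your sample on arrival onto 10–50% sucrose and spin at 113,000g for four hours. Your standard will define the monomer zone, and we'll report everything deeper as oligomer.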